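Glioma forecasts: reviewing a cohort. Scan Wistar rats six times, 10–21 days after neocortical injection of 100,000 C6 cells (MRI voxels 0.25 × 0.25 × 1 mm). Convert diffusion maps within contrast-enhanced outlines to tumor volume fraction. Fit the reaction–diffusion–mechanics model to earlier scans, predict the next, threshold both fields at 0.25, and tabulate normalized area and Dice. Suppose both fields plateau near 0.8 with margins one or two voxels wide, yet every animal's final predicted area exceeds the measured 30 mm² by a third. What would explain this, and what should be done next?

The forecasts are about 40 mm² against a measured 30 mm². For roughly circular sections, that means radii of 3.6 and 3.1 mm, so the predicted front runs about 0.5 mm, or two voxels, too far out.

Could the 0.25 cutoff create that gap? Both fields fall from 0.8 to zero over 0.25–0.5 mm, so moving the cutoff by 0.1 shifts each boundary by roughly 0.03–0.06 mm. Around a perimeter of about 20 mm, that is only 1 mm² or so, and both areas move in the same direction. The cutoff cannot account for 10 mm².

An overshoot in every animal points to a systematic error in predicted growth. The plateaus agree, so the model has the interior density about right but advances the edge too quickly. Front speed scales with the square root of diffusivity times proliferation, and values fitted to young tumors will overshoot if growth later slows through limited blood supply or stronger confinement than the model allows. Dice can be at most about 0.86 with these areas.

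The likeliest explanation is therefore late slowing that the model misses. Keep the threshold, report the bias, and plot measured and predicted equivalent radius against day to see when they part. Then refit with a declining proliferation rate or stronger mechanical inhibition, keeping the last scan held out, and see which removes the overshoot.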